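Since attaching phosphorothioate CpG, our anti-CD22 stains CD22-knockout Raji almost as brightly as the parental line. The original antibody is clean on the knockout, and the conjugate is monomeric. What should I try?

Try blocking with an unrelated phosphorothioate oligo first. The likeliest cause is the CpG's backbone, which binds many cell-surface proteins regardless of sequence and can swamp CD22 recognition even in a monomeric conjugate.

1. Compete away the backbone binding. Preincubate both lines for 15 minutes on ice with an unlabelled, non-CpG phosphorothioate oligo of similar length at 1 and 10 µM, and leave it in during staining. Heparin at around 100 µg/ml is a cheap alternative. Include the original antibody to check that the blocker spares CD22 binding. If the knockout signal falls and the parental stays bright, you have your explanation. If both fall to baseline, coupling has probably damaged CD22 binding too.

2. Titrate in the same experiment. Run threefold dilutions from 10 down to about 0.01 µg/ml in buffer containing 2% serum, with a viability dye because dead cells soak up oligos. CD22 binding should saturate before the background does, so you may find a selective window.

3. Reduce the loading. Several oligos on one antibody bind cells much more avidly, so aim for one, using less linker and oligo or site-specific coupling. Check the distribution by SDS-PAGE and use anion exchange to remove heavily loaded species and free CpG. Measure protein by BCA, since the oligo inflates A280.

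4. Change the backbone if a singly loaded conjugate still sticks. Fewer phosphorothioate linkages or a phosphodiester CpG should reduce binding, at the cost of faster degradation, so recheck serum stability and TLR9 activity.

If you only need clean staining, a blocker and a lower concentration may be enough. For targeted delivery, the construct itself needs to be selective, and I'd leave blockers out of functional assays because they can interfere with CpG uptake and TLR9 signalling. Pulse both lines with conjugate, wash, and compare uptake or activation against dose-matched free CpG mixed with antibody. Take forward the version that works at clearly lower doses on parental cells than on the knockout.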